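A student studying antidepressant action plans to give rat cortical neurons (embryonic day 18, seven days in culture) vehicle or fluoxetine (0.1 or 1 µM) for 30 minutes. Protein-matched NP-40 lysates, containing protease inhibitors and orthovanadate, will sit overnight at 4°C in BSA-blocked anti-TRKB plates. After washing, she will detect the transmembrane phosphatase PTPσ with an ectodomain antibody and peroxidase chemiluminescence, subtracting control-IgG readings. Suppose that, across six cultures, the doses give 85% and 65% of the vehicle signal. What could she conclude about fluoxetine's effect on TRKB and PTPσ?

Let's start with what makes light in the well: PTPσ ectodomain that remains attached, directly or through partners, to captured TRKB. We lose 15% and 35% of that signal, so we should ask whether anything besides reduced association could remove that much in 30 minutes.

Could fluoxetine make PTPσ leave the surface or shed its ectodomain? Internalization alone would not hide it, because NP-40 also solubilizes endosomes. Shedding could remove the epitope, and PTPσ can be shed. But losing 35% in half an hour requires an extra loss of roughly 1.4% per minute, a half-life near 50 minutes, whereas such proteins ordinarily turn over across many hours. We would need strongly stimulated cleavage, and we have no particular reason to expect it. Fluoxetine's general membrane and lysosomal disturbances become prominent at roughly 10 µM, ten to a hundred times these doses.

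Could we simply be capturing less TRKB? That would require similarly rapid loss of receptor, which is unlikely in protein-matched lysates after so brief a treatment. If the capture antibody saturates, the amount of TRKB per well becomes more uniform still. Blotting the inputs for TRKB and the PTPσ ectodomain would readily confirm that both are level.

Then we have roughly 16 hours in detergent against half an hour of treatment. Weak complexes will fall apart, but the same fractional loss in every group leaves the ratios intact. This limits us to describing complexes that survive extraction.

So, provided the decreases are consistent across the six cultures, she can conclude that fluoxetine rapidly reduces the association of PTPσ with TRKB, by about 15% at 0.1 µM and 35% at 1 µM. That fits with releasing TRKB from an inhibitory phosphatase, although the assay does not establish direct contact, where the drug binds, or whether TRKB phosphorylation rises.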